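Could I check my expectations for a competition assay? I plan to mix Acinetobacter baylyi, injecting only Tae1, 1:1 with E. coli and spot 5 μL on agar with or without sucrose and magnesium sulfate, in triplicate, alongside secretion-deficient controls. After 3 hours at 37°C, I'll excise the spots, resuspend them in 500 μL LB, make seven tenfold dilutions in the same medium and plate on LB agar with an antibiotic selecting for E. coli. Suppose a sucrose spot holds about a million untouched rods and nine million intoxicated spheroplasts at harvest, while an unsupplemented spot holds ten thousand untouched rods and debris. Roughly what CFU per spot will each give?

Expect roughly 10^6 CFU from the sucrose spot and 10^4 from the unsupplemented one, a difference of about a hundredfold. In both cases you are essentially counting the untouched rods.

The thing I'd wonder about is whether those nine million spheroplasts could rebuild their walls and form colonies, since they are still intact at harvest. But they are intact because sucrose balances their internal osmotic pressure and magnesium stabilises their outer membranes. You then resuspend them in plain LB, mix, dilute in more plain LB and plate on agar without either supplement. A little sucrose will come along with the excised agar, but the first dilution or two makes that negligible. With their peptidoglycan cut by Tae1, the great majority should burst well before they could repair it.

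How much recovery would it take to matter? If 1% came back, they would add 90,000 CFU to a million, which is within ordinary plating scatter. Even doubling the count would require about one in nine to survive the osmotic drop and resume dividing, which is implausible for cells that needed protection just to stay whole. So I wouldn't adjust the estimate for them.

As for the plates, 500 μL gives you about 2 × 10^6 CFU/mL from the sucrose spot and 2 × 10^4 CFU/mL from the other. If you spread 100 μL, that means roughly 200 colonies at the 10^-3 dilution for sucrose and 200 at 10^-1 for the unsupplemented spot, where the debris contributes nothing. Seven dilutions will comfortably cover both, along with the higher counts from your secretion-deficient controls.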